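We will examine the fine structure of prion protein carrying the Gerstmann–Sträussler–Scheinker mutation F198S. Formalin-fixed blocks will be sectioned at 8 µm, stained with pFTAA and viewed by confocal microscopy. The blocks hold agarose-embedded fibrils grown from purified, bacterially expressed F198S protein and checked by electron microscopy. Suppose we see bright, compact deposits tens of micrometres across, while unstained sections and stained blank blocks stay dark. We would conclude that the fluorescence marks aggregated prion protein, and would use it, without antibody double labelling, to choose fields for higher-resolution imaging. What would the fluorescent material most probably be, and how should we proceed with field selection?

pFTAA reports amyloid-like structure without identifying the protein, so I need to consider what these blocks could contain. In brain from an F198S patient, I would worry about tau tangles, which accompany this mutation and bind the dye, as well as lipofuscin and possibly amyloid beta. But this is purified, bacterially expressed protein in agarose, so those tissue components have no way in.

Could the preparation itself make bright objects? Fluorescence induced by formalin should appear in unstained sections, and those are dark. Dye precipitates, or dye trapped in agarose or processing residues, should appear in stained blanks, which are also dark. Bacterial contaminants would escape the blank control, but trace material is a poor explanation for large, bright deposits in a purified preparation where electron microscopy has already shown fibrils.

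The size gives me brief pause, because tens of micrometres is far wider than a fibril. However, fibrils grown in vitro readily associate into bundles and clumps, and pelleting or embedding can compact them further. Confocal imaging would blur such a mesh into a solid-looking body. Some less ordered prion protein might be caught inside, which would still fit the stated conclusion of aggregated prion protein.

Conversely, isolated fibrils or weakly staining aggregates could be too dim to see, so a dark field need not be empty. That would matter for estimating total aggregate or the frequency of different forms, but it hardly affects using bright fields to locate material for a closer look.

I am confident that the fluorescent deposits are most probably clumps of F198S prion protein fibrils. An antibody would add little when only one protein is present in quantity, so I would go ahead and choose fields by pFTAA fluorescence as planned, without double labelling.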